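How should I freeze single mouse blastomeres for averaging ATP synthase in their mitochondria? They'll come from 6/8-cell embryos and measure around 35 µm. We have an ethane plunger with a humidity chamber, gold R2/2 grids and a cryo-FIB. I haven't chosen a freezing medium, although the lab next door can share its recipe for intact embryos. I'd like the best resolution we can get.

Be careful about adopting conditions from a specimen over twice as wide as yours. When an ingredient prevents a disaster but also dulls the measurement, the best amount lies just above the point of failure, and that point moves with the sample. A borrowed, generous amount works on the first attempt, so people rarely go looking for it.

For you that ingredient is cryoprotectant. Intact embryos are frozen in 7.5% each of DMSO and ethylene glycol, and your cells would show no crystalline ice in that. But the synthase heads would stand out less against the matrix, and would probably align less accurately. You might never suspect that a better map was available, though the gain from dose alone isn't known.

Your blastomeres vitrify reliably in 2.33% of each, about a third as much, whereas 1.75% of each doesn't fully vitrify them. After dissociation, put them in KSOM with 1.75% of each for 3 minutes, then 2.33% for another 3. Transfer them to glow-discharged grids in 2–3 µL, leaving room between cells. Blot for about 6 seconds at 25°C and 95% humidity, aiming to plunge within ten minutes of starting dissociation. Since plungers differ, make grids on both sides of 2.33% even if the first looks perfect, and choose the lowest concentration that repeatedly gives vitreous lamellae.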